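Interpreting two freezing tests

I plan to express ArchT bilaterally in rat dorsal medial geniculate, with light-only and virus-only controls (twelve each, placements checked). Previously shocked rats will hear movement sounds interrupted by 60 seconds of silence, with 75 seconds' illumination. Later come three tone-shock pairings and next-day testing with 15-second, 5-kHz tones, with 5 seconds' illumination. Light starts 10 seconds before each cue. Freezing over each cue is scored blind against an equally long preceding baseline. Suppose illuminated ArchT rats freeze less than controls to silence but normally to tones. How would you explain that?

I'm tempted to say that the dorsal medial geniculate is needed for silence but not tones, so I'll check whether both cues meet the same inactivation. With cue onset at zero, the light in the silence test runs from −10 to +65 seconds, covering the whole cue. In the tone test it runs from −10 to −5 seconds. It goes off five seconds before the tone begins.

Could inhibition linger? ArchT is a light-driven pump whose current stops within milliseconds of darkness. After a five-second pulse, I'd expect firing to recover quickly, perhaps with a brief rebound. Suppression would need to persist for 20 seconds to cover the tone, which is implausible. The controls can't cancel this difference, because neither group is inhibited in either test.

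I also wonder whether duration matters, since 75 seconds of light brings more heating, and a 60-second window measures more sustained freezing. The light-only rats make heating an unlikely explanation for the silence deficit. Unequal windows could exaggerate a difference between cues, but that is secondary to having no inhibition during one of them.

I would therefore explain the normal tone freezing by the nucleus being active again when the tone plays. The result supports a role in freezing to silence, but says nothing about whether tones need this region. To test specificity, I'd illuminate from 10 seconds before each tone until 5 seconds after it, 30 seconds in total, or better, use 60-second tones with the same 75-second illumination and scoring window.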